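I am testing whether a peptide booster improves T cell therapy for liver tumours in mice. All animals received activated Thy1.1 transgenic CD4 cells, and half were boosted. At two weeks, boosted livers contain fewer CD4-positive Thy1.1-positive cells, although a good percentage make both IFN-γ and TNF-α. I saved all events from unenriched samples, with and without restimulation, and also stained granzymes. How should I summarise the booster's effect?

Reopen the files before concluding that boosting reduced the response. Tumour-bearing tissue can hold many CD4-negative donors as early as a week after transfer. Strong stimulation may favour them, so your gate could miss more cells in the boosted group. Since they generally have more granzyme and killing activity but less dual cytokine production, omitting them also understates cytotoxicity and flatters your polyfunctional percentage.

Select live singlets, then Thy1.1 regardless of CD4, judging background from tumour-bearing mice without transferred cells. Compare groups on this complete population. Next, use the unstimulated samples to find each mouse's CD4-negative fraction, f, and present both subsets alongside the totals.

Your corrected count is the old count divided by (1 − f). For granzyme, the overall frequency is (1 − f) times the frequency among positive donors plus f times that among negative donors.

This behaviour is documented only narrowly, in a melanoma model. If f is tiny in both your groups, it does not explain the lower count.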